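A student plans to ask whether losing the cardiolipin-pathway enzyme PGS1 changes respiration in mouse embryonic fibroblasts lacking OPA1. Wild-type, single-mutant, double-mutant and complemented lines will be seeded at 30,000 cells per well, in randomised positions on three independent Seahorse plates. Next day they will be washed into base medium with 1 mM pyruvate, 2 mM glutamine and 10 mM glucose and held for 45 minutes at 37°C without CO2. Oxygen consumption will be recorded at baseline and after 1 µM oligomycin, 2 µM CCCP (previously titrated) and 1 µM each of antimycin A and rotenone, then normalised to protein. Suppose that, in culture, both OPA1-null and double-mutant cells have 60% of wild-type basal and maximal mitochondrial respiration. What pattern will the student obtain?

The student should find that OPA1-null and double-mutant cells both have about 60% of wild-type basal and maximal respiration, with no clear difference between them. Losing PGS1 therefore neither rescues nor worsens the defect. Restoring PGS1 to the double mutant should leave it near 60%, while restoring OPA1 should bring the OPA1-null line back towards wild type. The PGS1 single mutant cannot be predicted from the information given.

In each line, oxygen consumption will fall with oligomycin, rise with CCCP and drop to a non-mitochondrial floor with antimycin A and rotenone. That floor is subtracted before comparing rates.

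Could the preincubation distort the comparison? Starvation can make mitochondria hyperfuse, which requires OPA1 and so might favour the wild type. However, these cells have ample glucose, glutamine and pyruvate, and 45 minutes without CO2 is routine for medium lacking bicarbonate. They are not starving, and neither OPA1-deficient line could mount that response anyway. With titrated CCCP, randomised wells and protein normalisation, the assay should reproduce the differences present in culture.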